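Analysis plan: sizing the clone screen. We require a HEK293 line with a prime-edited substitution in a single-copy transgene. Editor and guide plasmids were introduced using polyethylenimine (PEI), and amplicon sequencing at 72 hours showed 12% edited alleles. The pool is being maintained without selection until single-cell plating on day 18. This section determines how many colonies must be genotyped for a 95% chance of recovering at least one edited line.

The colony count will be n = ln(0.05)/ln(1 − f), rounded up, where f is the edited fraction at plating. Using 12% gives 24 colonies, which is probably too few. Even neutral edits tend to become rarer after the third day, apparently because delivery harms the cells receiving most plasmid.

For provisional budgeting, f = p/[p + (1 − p)2^d], with p the early fraction and d the doublings lost. Assuming d = 1 gives 6.4% and 46 colonies. Because d is poorly established, we will sequence at three-day intervals and substitute the latest value.

Depletion alone will not count as evidence that the substitution impairs growth. That judgment requires sorted, recovered, genotyped cells, mixed equally with unedited counterparts and separately with parental cells, then tracked for twelve days.

Should n exceed capacity, we will repeat with a less toxic reagent, then with a selectable piggyBac editor, excised before cloning. That construct will use CAG, because CMV can perform poorly once integrated. Weak editing after a week of selection will trigger an editor expression assay before any guide redesign.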